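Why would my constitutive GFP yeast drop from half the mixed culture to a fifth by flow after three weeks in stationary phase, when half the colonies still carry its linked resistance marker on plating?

Most likely the strain is still there but many of its cells have gone dim. Even "constitutive" promoters such as TDH3 and TEF1 turn down in stationary phase, while existing GFP is degraded and the starved cytosol acidifies, quenching fluorescence. Your plating says the strain still makes up half the cells able to form colonies.

The other good possibility is that dead cells are diluting your flow counts. They often lose GFP and score as negative, but never appear on plates. Both effects can happen together.

To separate them, rerun the sample with propidium iodide, using heat-killed cells to set the gate, and score only live singlets. A return to 50% implicates dead cells. Also dilute an aliquot into fresh glucose medium and measure it after three to four hours. If the live cells regain their GFP, it was dimming. Keep that recovery short so growth differences don't shift the ratio.

If neither restores it, check 20 or so resistant colonies for fluorescence. Dark ones would suggest that GFP was lost or mutated while the marker stayed, which is much less likely.

For future time points, use brief recovery plus a viability dye, and age a pure GFP culture alongside to show how many true positives you miss. Until then, trust the plates.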